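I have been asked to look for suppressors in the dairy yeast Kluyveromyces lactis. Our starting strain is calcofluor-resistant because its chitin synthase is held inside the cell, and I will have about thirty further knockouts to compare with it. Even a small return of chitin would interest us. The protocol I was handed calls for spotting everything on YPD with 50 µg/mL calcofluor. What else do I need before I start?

In export-blocked Saccharomyces cerevisiae, that plate can hide partial chitin recovery, and limited evidence suggests that 100 µg/mL can inhibit mutants without extra chitin. Buffered synthetic complete medium with 50 µg/mL can reveal the missed suppressors there. For K. lactis, this is a risk to check, and the best conditions may differ. I will run both media at 0, 50 and 100 µg/mL with the parent and, if available, a known weak suppressor. I will watch for partial inhibition and measure chitin before making any important call.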